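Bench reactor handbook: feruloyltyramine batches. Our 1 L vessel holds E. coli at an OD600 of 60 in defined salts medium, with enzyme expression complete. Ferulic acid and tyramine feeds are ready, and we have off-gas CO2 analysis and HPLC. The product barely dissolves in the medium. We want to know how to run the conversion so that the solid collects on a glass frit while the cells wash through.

1. Add no seed, whether pure or crude. Although customary in crystallization, seeding here can clog the frit without improving titer or preventing the respiration dip. The evidence is limited, so if unseeded runs fail, compare both ways by filtration time and recovery.
2. Hold pH 7 and 25 °C, and feed ferulic acid at 5 mM/h with 10% excess tyramine. Faster feeding risks metabolic collapse.
3. Let dissolved product overshoot to roughly 1.5–2 mM. It settles near 0.2 mM after nucleating by itself.
4. Expect CO2 output to halve and recover within about five hours. A lasting drop with accumulating substrate means metabolism is failing, so slow the feed if early or harvest if late.
5. Assay supernatant and whole broth dissolved in pH 11 buffer, because their difference gives the precipitated product.
6. Vacuum-filter promptly through 16–40 µm sintered glass. More than two days at 4 °C impairs filtration.
7. Wash once or twice with 30–50 mL of 2% HCl and dry. Check filtrate loss and purity by mass, since HPLC peak area misses salts and cell debris.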